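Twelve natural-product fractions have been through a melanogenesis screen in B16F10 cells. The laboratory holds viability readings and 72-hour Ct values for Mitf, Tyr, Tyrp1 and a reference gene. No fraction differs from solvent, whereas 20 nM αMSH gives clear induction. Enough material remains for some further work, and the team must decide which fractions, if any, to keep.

Before discarding any fraction, retest it with a trace of αMSH that is inactive alone.

**1. Why add this trace, and how much is right?**

Keratinocytes normally deliver αMSH to melanocytes. Without them, a fraction that boosts the hormone's effect can appear inert, while the positive control still works because it delivers plenty of hormone. To restore a weak input, titrate from 0.02 to 20 nM and select the largest dose that moves neither transcripts, tyrosinase activity nor melanin. Try roughly 0.2 nM first. Full stimulation could leave no room for a boost.

**2. How is the retest run and analysed?**

Plate solvent-matched wells for vehicle, the trace dose, 20 nM αMSH, and non-toxic doses of each fraction with and without the trace. If space is short, do the combinations first. Make both additions together in medium without phenol red, and extract RNA 72 hours later.

The high dose should induce Mitf and Tyr, but need not induce Tyrp1. The trace must remain at baseline, or it needs lowering. Fold change is 2^(−ΔΔCt), with combinations compared against the trace alone and lone fractions against vehicle. The interaction term of a two-way ANOVA on ΔCt tests whether a fraction's effect depends on αMSH.

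**3. What would justify keeping a fraction?**

Look for dose-dependent induction, and label the fraction a potentiator if this requires the trace. With the trace still present, verify increased L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm, corrected for fraction blanks and protein.

For a second, possibly less sensitive model, seed HaCaT keratinocytes, add one-fifth as many B16F10 cells the next day, and treat 12 hours later. All primers must be verified as mouse-specific. Evidence for this strategy is sparse, so the retest may recover nothing, and a hit does not prove activity in human skin.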